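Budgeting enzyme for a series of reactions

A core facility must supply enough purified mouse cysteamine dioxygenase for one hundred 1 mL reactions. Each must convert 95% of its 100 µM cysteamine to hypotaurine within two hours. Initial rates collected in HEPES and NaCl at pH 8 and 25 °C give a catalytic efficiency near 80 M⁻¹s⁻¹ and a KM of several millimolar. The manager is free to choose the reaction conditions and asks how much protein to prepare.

Efficiencies this low arise in plain buffer, where much of the cysteamine apparently binds the iron through its thiolate alone. Concentrated glycerol is thought to bring the amine into productive coordination as well. At 55%, it increases kcat/KM approximately sevenfold, so the solvent should be chosen before the protein is budgeted. Small additions achieve little, while sucrose, PEG-200 and albumin are inhibitory.

Well below KM, reaching fractional conversion f in time t requires

[E] = −ln(1 − f)/((kcat/KM)t).

The aqueous value demands about 5 µM ferrous enzyme, or roughly 500 nmol overall. A planning value of 500 M⁻¹s⁻¹ in glycerol demands under 1 µM, or roughly 85 nmol.

Because this estimate rests on sparse evidence, verify it first. Prepare 0, 40 and 55% glycerol by volume, including stock contributions, in 20 mM HEPES and 50 mM NaCl at pH 8. Aerate gently at 25 °C, add enzyme and then fresh substrate, and follow hypotaurine using blanks and solvent-matched standards. Recalculate with the best measured efficiency, divide by the preparation's ferrous fraction, and confirm conversion at two hours.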